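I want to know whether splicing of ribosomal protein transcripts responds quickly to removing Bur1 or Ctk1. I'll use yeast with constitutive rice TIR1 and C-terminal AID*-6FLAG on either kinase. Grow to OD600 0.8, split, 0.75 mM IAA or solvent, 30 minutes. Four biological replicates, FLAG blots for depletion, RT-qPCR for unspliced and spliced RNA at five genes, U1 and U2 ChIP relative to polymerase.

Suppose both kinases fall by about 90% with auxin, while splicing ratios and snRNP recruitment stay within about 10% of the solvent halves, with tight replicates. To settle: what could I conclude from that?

The solvent halves also carry the tag and constitutive TIR1, so they may start with less kinase activity than wild type. Could that hide a response? They would need to have lost most of the relevant function already. Bur1 is essential and cells lacking Ctk1 grow poorly, so impairment that severe should be obvious while growing the cultures. The blots also show a pool of each kinase that auxin cuts tenfold. A modest basal loss would, if anything, bring the remainder closer to limiting, so it is a poor explanation for flat results.

The timing is adequate too. These pre-mRNAs turn over within a few minutes, and ChIP reports ongoing recruitment, so both should respond soon after the kinase falls.

I could conclude that removing about 90% of either kinase has little or no effect within 30 minutes on splicing, or on U1 and U2 recruitment per polymerase, at these five genes. With four tight, paired replicates, that is an informative negative result: neither process is acutely sensitive to that degree of depletion.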